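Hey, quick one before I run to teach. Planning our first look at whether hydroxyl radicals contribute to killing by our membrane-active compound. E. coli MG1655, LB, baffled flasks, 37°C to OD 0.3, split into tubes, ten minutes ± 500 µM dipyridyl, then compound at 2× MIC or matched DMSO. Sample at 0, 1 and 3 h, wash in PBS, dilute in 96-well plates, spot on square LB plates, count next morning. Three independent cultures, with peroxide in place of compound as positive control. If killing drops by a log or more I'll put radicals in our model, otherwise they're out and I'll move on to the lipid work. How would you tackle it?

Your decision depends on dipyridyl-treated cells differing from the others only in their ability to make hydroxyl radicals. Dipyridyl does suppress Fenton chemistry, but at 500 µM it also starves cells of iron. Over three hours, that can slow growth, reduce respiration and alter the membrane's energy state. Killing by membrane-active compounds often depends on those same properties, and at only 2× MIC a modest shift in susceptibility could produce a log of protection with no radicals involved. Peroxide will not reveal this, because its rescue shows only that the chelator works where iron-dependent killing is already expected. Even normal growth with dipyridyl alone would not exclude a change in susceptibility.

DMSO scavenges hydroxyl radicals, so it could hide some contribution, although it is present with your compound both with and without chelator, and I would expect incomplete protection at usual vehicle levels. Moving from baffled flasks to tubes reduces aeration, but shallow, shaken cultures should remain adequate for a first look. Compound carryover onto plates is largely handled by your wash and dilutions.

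Could susceptibility also shift the other way? If iron starvation makes membrane damage harder to survive, that harm could conceal real protection. Discarding radicals also assumes that they fell during co-treatment, which counts cannot show.

Logic goes no further, but experimental results with dipyridyl suggest that it can actually increase radical signal and killing with a membrane-active compound while being harmless alone. Evidence for this is limited, and other membrane agents show protection, so check yours.

I would add hydroxyphenyl fluorescein flow cytometry, with no-dye controls, to every arm. Unless dipyridyl lowers that signal in co-treated cells, a lack of rescue is inconclusive. I would also compare aerobic and anaerobic killing without chelator, whichever way the rescue goes. Undiminished anaerobic killing would show that radicals are not required, although they might still contribute in air.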